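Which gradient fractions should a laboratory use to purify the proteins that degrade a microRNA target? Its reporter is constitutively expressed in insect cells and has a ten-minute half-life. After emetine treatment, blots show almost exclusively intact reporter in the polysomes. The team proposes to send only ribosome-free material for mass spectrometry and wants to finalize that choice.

The choice depends on where decay happens. Intact RNA follows dF/dt = s − kF, where s is synthesis and k is the decay constant. Continuing synthesis holds F at s/k, overshadowing transient fragments. Setting s to zero gives F/F₀ = 2^(−t/half-life), while the survivors keep generating fragments. One half-life therefore raises the fragments' share and retains half the intact signal.

So give actinomycin D for ten minutes, add emetine for ten more, and blot again. Polysomal fragments detected only by a 3′ probe argue for including polysomes. This timing is provisional, so check it against a shorter shutoff and none.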